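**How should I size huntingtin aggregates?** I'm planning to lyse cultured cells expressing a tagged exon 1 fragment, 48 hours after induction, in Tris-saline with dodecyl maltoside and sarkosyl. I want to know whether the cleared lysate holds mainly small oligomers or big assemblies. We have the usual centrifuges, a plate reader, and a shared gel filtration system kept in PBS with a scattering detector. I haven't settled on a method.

**Best answer.** Notice that the shared system would separate an aggregation-prone protein from its solubiliser. Once uncovered, such proteins may grip the packing, and move again only when the slower micelles reach them. Big huntingtin assemblies would then appear at the micelles' position, and you'd answer "small oligomers" wrongly.

That's an extrapolation from prions, for which reports conflict, so test it. Detergent-treated prions can come off beside BSA, probably carried by micelles that also dominate the scattering. Sedimentation puts most protease-resistant particles from late-disease brain between hundreds of kilodaltons and several megadaltons, although small oligomers can prevail early on or after amplification in vitro.

Base your answer on a method with no packing. Layer the lysate on iodixanol velocity gradients, matching its density to the top layer, and run monomer and size standards in parallel. Put detergent in one gradient. True small oligomers should remain near the top. If you use gel filtration as well, spin its peak fraction the same way, and quote the sedimentation bound wherever the two differ.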